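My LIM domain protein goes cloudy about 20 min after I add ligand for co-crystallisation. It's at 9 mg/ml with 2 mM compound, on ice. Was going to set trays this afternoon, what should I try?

Most likely the compound is coming out of solution, since 2 mM on ice is beyond many ligands. The other main possibility is that it strips zinc from the LIM domain and unfolds it, which would also fit the delay. You can check within an hour and still set trays today.

1. Set up small samples of buffer with 2 mM compound, protein with matching solvent alone, and the full mixture. Keep one set on ice and one at room temperature for 30 minutes. Meanwhile, spin the cloudy sample for 10 minutes at top speed and measure the supernatant by Bradford, as the compound may absorb at 280 nm.

2. If the compound clouds by itself and the protein stays in solution, set trays with the supernatant. For the next mix, use 0.5 to 1 mM compound, at room temperature if that stays clearer. Check your molar ratio, though, because 9 mg/ml of a 10 kDa domain is 0.9 mM, so you may need less protein to keep ligand in excess.

3. If solvent alone clouds the protein, use a stronger stock to keep DMSO at about 2% or less, and add it in small portions with mixing.

4. If protein is lost only with compound, spot the mixture on pH paper, since acidic compounds can overwhelm a weak buffer. Use 50 mM buffer if it has shifted. Otherwise, try mixing at 1 to 2 mg/ml with a threefold ligand excess and then concentrating, as the complex may simply be less soluble.

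5. If it still precipitates when dilute, suspect zinc loss, especially with a thiol, hydroxamate or other chelator, or a cysteine-reactive compound. Avoid EDTA and include 0.5 mM TCEP against oxidation, but a true zinc stripper usually needs replacing. Before giving up on a thiol or thione, try it freshly dissolved, with a fivefold excess of neutralised TCEP over compound, since its DMSO stock may contain a disulfide that releases zinc.

Set some apo trays too, so you have crystals to soak as a fallback, plus a few drops without protein to help you recognise compound crystals.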